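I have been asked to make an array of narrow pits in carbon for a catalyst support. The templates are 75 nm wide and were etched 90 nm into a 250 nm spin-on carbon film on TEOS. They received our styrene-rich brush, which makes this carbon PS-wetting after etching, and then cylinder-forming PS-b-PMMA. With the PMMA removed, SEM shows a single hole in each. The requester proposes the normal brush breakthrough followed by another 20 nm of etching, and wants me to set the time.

Is there a reason to expect much more than brush under these holes? A thick plug arises when PS-wetting walls surround a PMMA-wetting floor, as can happen when a styrene-rich brush is grafted onto carbon walls and exposed TEOS. That floor takes a PMMA layer for itself, and the attached PS builds up beneath the cylinder.

These templates, however, go only 90 nm into a 250 nm film. The oxide lies under 160 nm of carbon and never touches the polymer. Both floor and walls are brushed, PS-wetting carbon, so nothing draws a PMMA layer to the bottom. The proposed recipe is reasonable, and oxide wetting coupons would tell me nothing useful.

First, I will take the brush thickness from our process record and use the normal breakthrough allowance. The expectation of little or no extra residue on a PS-wetting floor comes from simulation, but my ordinary depth check will reveal any shortfall.

Second, I will look up our directional oxygen etch rates for polymer and carbon in holes of this width. Blanket rates can overstate how quickly a narrow hole deepens.

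Third, I will calculate the breakthrough time as brush thickness divided by the in-hole polymer rate, with our usual overetch. To that I will add 20 nm divided by the in-hole carbon rate.

Fourth, I will multiply the total time by the mask erosion rate and confirm that the PS around each hole will outlast the etch. The pits end within the carbon, so no fluorocarbon step is needed.

Finally, I will etch one piece and check pit depth and diameter in cross section, as I would for any new pattern. If they meet the request, I will run the remaining pieces with the same settings.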